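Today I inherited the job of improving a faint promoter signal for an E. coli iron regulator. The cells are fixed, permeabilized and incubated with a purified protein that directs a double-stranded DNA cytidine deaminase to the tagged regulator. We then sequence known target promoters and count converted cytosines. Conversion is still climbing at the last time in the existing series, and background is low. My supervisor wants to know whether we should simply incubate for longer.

I would hesitate if this enzyme were being expressed in a growing culture, where editing can peak and then recede, probably as less mutated cells take over. These cells are fixed, however, so none can outgrow another, and conversion should only increase or plateau. I will extend the incubation in the usual way, trying twice and four times the current duration with an untargeted deaminase control alongside each. I will adopt the shortest incubation that gives a clear signal over that control, and add fresh enzyme if conversion stalls.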